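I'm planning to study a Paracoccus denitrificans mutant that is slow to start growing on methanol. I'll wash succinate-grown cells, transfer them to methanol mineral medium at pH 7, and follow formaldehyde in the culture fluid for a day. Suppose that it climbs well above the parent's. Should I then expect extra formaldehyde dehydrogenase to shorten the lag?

That prediction treats what cells release as a gauge of what they contain. Yet heavy release has two possible sources: an excess that spills over, or a normal supply that escapes too easily. The fluid looks the same either way.

Extra dehydrogenase might relieve a real excess. If your mutant is losing carbon, though, the culture fluid would exaggerate its internal burden, and you could spend weeks building a cure for a problem it doesn't have.

In Methylobacterium extorquens, severalfold higher external formaldehyde can accompany a lag with no internal excess and no loss of viability. For Paracoccus this is only a suspicion, but check it before cloning. Inoculate mutant and parent at about OD600 0.2. Every two to three hours, plate for colonies and pellet 5 mL, removing all the medium. Bead-beat in a small, known volume and assay with Purpald, having first confirmed that the parent reads above blank and that a spike is recovered. Express the amount per total cell volume. The construct becomes a reasonable bet if the mutant's internal concentration rises above the parent's while its viability drops.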